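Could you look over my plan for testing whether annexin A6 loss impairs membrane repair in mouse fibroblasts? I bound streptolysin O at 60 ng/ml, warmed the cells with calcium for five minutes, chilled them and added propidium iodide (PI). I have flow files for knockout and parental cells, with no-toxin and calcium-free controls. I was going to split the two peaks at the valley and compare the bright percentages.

That comparison could miss a partial defect. Incompletely resealed cells admit a little PI, shifting the dim peak rightward or forming an intermediate population, and a valley gate counts them as repaired. Five minutes at one mild dose may also let slow cells catch up.

Rerun with 50–300 ng/ml toxin and one to two minutes of repair, keeping a five-minute point. Chill, then stain for a fixed time.

Gate at the 99th percentile of the no-toxin negative peak, excluding dead cells and checking both genotypes' baselines. Hold that gate across doses. Report the percentage incompletely resealed as 100 × (P − P₀)/(100 − P₀), where P and P₀ are the percentages above the gate with and without toxin. List intermediate and bright cells separately, defining bright from the calcium-free peak.

Look hardest where parental cells are just beginning to fail, and confirm that both lines are similarly permeabilized without calcium. The evidence for this approach is limited and other labs' results are mixed, so check it by overlaying your histograms and imaging attached cells.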